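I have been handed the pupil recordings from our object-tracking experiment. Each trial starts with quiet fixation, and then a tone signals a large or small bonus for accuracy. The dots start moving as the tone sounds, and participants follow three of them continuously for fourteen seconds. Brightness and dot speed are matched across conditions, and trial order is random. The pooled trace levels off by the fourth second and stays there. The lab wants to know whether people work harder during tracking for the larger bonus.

The usual analysis is mean pupil size against a pre-cue baseline, and its weakness is that it can miss effort that has only just begun. That happens when a cue announces a target due about two seconds later. People appear to prepare at the last moment, and the pupil has barely started to follow when the target arrives. For that design I would fit the dilation rate from about 700 ms before the target to 300 ms after it.

Here, though, the work starts with the tone and continues for fourteen seconds. The pupil has settled by the fourth, so any sustained difference in effort has had time to become a difference in size. A slope across that plateau could be near zero in both conditions even if one sat well above the other. Mean size answers the question, and I will proceed as usual.

1. I will remove blinks, interpolate short gaps and reject badly incomplete trials, using the same rules for both bonuses.
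2. I will take each trial's baseline as the mean over the 500 ms before the tone, and check that baselines are comparable between conditions.
3. I will fix the analysis window at 4 to 13 seconds before separating the conditions. This covers the plateau and leaves out the run-up to the response.
4. For every trial, I will subtract the baseline from the window mean.
5. I will average those values by participant and bonus, run a paired t-test, and report the difference with its confidence interval.
6. I will check that gaze position is similar across conditions, since eye rotation changes apparent pupil size.

A larger pupil under the larger bonus would be consistent with more sustained effort, especially if tracking accuracy also improves. I will note in the report that arousal about the money could contribute as well.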